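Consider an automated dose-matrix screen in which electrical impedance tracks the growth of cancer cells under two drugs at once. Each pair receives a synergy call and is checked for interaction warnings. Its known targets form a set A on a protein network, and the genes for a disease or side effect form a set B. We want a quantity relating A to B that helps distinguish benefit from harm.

The usual quantity, shortest-path separation, misleads as a risk score: synergistic, warning-free pairs tend to be nearer than antagonistic, flagged pairs to both kinds of B.

To capture preference instead, let influence start uniformly on A as p₀. At each step, half spreads through normalized adjacency W and half restarts, giving p = 0.5Wp + 0.5p₀ at equilibrium. Preferentially reached genes rank high, so exclude A, keep genes above the sorted curve's elbow, and test each B by positive-tailed preranked enrichment. Disease scores then tend to be higher for synergistic pairs, and general and liver toxicity scores for adverse pairs. Cardiotoxicity and neurotoxicity can remain exceptions.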